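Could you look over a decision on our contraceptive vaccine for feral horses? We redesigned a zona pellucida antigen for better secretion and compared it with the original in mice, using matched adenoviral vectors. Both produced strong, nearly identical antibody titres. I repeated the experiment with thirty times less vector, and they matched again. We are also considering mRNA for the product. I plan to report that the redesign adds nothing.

That conclusion holds only for adenovirus in mice. Using less vector may simply transduce fewer cells, each still secreting enough to disguise the weaker design.

Before abandoning the redesign, compare both as mRNA in lipid nanoparticles. Try 1.5 µg intramuscularly, primed and boosted, in roughly ten mice each, tuning the dose so the original gives detectable titres clearly beneath the vector's. Measure antibodies against the original antigen. Pursue the redesign if it wins repeatedly, and abandon it if the ratio's confidence interval rules out a worthwhile improvement.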